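The copper atom in certain polysaccharide-cutting enzymes must receive an electron before cutting begins. In some of them, phosphate buffer slows this step and also hastens inactivation. A low final yield can therefore reflect the buffer as much as the enzyme. More generally, an ingredient supplied in great excess for one job may do a second, unrequested one.

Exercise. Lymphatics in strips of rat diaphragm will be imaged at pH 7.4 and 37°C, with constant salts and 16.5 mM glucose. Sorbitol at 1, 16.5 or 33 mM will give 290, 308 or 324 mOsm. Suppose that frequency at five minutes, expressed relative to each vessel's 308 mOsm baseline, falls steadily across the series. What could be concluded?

Solution. The design entrusts one job to a concentrated additive, whose weak side effects may be far from negligible at that dose. Sorbitol corresponds to phosphate, and contraction frequency to yield. Unlike a fixed buffer, however, sorbitol rises with the variable being tested, so dividing by baseline cannot cancel its influence. The trend would show that the solutions affect frequency, but would probably overstate sensitivity to osmolarity.

Sorbitol is not inert in this tissue. With osmolarity held constant, expect about a fifth fewer contractions when it replaces half the glucose in a 33 mM glucose bath, and about half as many when it replaces all of it. Rebuild the series with the same amounts of mannitol. Begin by testing glucose against about 5 mM, because high levels can themselves be suppressive. At a non-suppressive level, confirm that the mannitol control matches glucose-only vessels. Expect agreement for only about twenty minutes, so equilibrate in glucose-only solution and fit a five-minute mannitol baseline and a single test into that time.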